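When does an experiment really begin? Purified insulin-producing rat cells divide in response to glucocorticoid hormones if dosing starts early. After about a week without serum they are still alive but, for unknown reasons, can no longer be counted on to respond.

Nematodes reared at 20°C form large granules in the gonad core when heated. Rear them at 24°C and the same shock yields hardly any, possibly through acclimation. In both cases, the days before the test shape its answer.

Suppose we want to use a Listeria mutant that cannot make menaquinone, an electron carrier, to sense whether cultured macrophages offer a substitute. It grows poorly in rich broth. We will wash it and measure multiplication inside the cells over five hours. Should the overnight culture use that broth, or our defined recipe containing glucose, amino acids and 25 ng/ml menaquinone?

Here too, a short readout inherits a longer past, though the likely mechanism differs. Broth can supply menaquinone, which survives washing and works repeatedly. That is probably why mutants that look deficient in broth still multiply normally in macrophages for hours. Whereas the rat cells and worms lose a response, this sensor could announce a supply that does not exist.

Choose the defined medium, confirming that 25 ng/ml limits yield while preserving viability. Grow wild type alongside, and both strains with ample menaquinone too. Assay every culture with and without a separately titrated menaquinone supplement, which should rescue a simple shortage. Pursue host supply only if the depleted, unsupplemented mutant keeps pace over many generations.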